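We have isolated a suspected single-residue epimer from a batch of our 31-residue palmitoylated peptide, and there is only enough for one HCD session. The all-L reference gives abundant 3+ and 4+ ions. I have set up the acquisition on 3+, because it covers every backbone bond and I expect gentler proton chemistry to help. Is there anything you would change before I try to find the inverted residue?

Isolate 4+ instead. In peptides like yours, 3+ can fragment thoroughly yet hide the site, despite its lower proton mobility. Collect about twenty spectra each of impurity and reference, starting at 20% normalised collision energy. Divide intensities by the matched b and y total, then subtract reference from impurity. The strongest significant y²⁺ gain, y(n), suggests residue 31 − n or the preceding one. Report roughly three residues. Expect only central sites to show, so a flat profile excludes nothing. Evidence is narrow, so confirm with a synthetic epimer.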